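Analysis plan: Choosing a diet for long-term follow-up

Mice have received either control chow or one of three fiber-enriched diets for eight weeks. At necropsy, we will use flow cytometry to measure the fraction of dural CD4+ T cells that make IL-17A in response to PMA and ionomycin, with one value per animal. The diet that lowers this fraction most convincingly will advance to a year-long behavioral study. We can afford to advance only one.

Each value comes from the few T cells that survive processing, so cell death adds noise that could reorder the diets. We will therefore stimulate every dura intact, for 4 hours at 37°C with PMA, ionomycin and brefeldin A, and afterwards digest it with collagenase D and DNase I for staining. The customary order, digestion first, reportedly gives substantially worse viability. Since that advantage is unquantified, we will first check live CD4+ yields under both orders in spare matched duras. Diets will be ranked by their difference from control, with confidence intervals.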